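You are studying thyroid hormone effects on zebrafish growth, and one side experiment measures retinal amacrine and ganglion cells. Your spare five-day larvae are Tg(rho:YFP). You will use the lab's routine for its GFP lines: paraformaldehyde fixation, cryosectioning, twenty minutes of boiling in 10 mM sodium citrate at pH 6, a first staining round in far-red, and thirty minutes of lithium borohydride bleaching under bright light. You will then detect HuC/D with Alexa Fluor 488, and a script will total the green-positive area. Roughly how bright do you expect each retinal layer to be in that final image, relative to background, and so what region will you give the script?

My script will count green pixels, and I want those to mean HuC/D-positive amacrine and ganglion cells. YFP overlaps Alexa Fluor 488 enough that an ordinary green channel will collect both. The rho promoter puts it in rods, so the issue is whether any reporter fluorescence reaches the final image.

Paraformaldehyde and cryosectioning generally preserve fluorescent proteins. Boiling citrate often quenches them, but a routine that works for GFP lines does not establish complete loss of a different protein expressed very strongly in rods. Quenching from mild acidity alone can reverse in neutral buffer, and even a small fraction escaping heat denaturation could remain bright. Borohydride bleaches many organic dyes well, but a chromophore sheltered inside a folded protein is less accessible. I therefore cannot count on dark photoreceptors.

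Anatomy gives me a clean separation. At five days the retina is layered, with HuC/D in ganglion cell bodies and the inner part of the inner nuclear layer, well away from the rods. Photoreceptor autofluorescence also falls outside that territory. Leftover far-red dye should contribute essentially nothing in green, and citrate retrieval should help HuC/D staining. Displaced amacrine cells do not matter for a combined total.

A whole-retina total would pool these neurons with any surviving rod signal. Because thyroid hormone influences photoreceptor development, that contribution could differ between treatments and masquerade as a HuC/D effect. Thresholding would not remove it if the rods were comparably bright.

I expect ganglion and amacrine layers several times brighter than background, with the plexiform layers and outer inner nuclear layer near background. Photoreceptors risk being as bright as HuC/D, especially ventrally, though I am unsure how much YFP will survive. I will give the script only the ganglion cell layer through the inner nuclear layer, excluding the lens and all photoreceptors, and am confident in that boundary.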